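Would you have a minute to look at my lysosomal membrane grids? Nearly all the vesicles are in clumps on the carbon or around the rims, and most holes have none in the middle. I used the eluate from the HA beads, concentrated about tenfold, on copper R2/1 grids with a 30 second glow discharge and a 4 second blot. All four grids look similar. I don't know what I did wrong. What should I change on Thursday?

This is common, and my best bet is that the vesicles prefer carbon to open holes, with concentration adding the clumps. On Thursday, concentrate only two- or threefold, spin at 1,000 g for two minutes, and use grids with 2 nm continuous carbon. Glow discharge gently for about 10 seconds and let the sample adsorb for a minute or two.

On your current grids, try three applications with manual blotting between them, so the first ones saturate the carbon. Ice that is too thin also pushes vesicles to the rims, so compare a 2 second blot.

Beforehand, negative stain the eluate before and after concentration. Clumps only afterwards implicate the concentrator, while clumps in both call for gentler handling, about 150 mM salt and checking for bead carryover.

If distribution stays poor and these are small vesicles, try the void peak from a Superose 6 column alongside the direct eluate. Removing small contaminants may help, but check recovery.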